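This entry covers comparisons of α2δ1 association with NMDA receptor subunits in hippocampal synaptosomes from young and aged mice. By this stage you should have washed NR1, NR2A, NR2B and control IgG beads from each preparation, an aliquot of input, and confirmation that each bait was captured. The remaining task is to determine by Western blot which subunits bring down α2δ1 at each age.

1. **Probe every reduced eluate for both the α2 N terminus and δ1.** Use replicate blots with input and IgG lanes. An internal antibody is supplementary, because it can detect input yet miss a bound pool, making shared binding look NR2A-specific.
2. Use gradient gels, 0.2 µm PVDF and secondaries that avoid comigrating IgG chains, so both large α2 and small δ1 remain visible.
3. Compare PNGase F and mock digests with both α2 antibodies. Authentic α2 drops from 140–150 to about 100 kDa. Evidence is limited, and only a restored internal signal would support masking by sugars.
4. Image whole lanes and log 75 kDa bands separately, since they may be degradation products.
5. Divide unsaturated internal signal by N-terminal signal. Differences between baits that persist at matched N-terminal loading suggest unequal recognition.
6. **Score association when N-terminal and δ1 signals reproducibly exceed IgG.** Because one probe can fail, negatives require all probes blank despite good capture. Question any NR2 positive lacking NR1, which assembled receptors contain.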